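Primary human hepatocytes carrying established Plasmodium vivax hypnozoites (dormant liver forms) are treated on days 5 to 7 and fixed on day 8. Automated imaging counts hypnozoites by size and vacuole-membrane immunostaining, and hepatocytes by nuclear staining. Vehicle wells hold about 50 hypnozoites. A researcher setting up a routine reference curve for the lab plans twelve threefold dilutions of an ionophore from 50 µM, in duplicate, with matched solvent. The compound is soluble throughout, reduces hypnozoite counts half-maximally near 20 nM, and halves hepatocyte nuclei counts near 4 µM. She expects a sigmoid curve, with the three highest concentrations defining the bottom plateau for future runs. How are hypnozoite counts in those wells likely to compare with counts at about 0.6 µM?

The three highest concentrations are 50, 16.7 and 5.6 µM, all above the level that halves hepatocyte nuclei. The 0.6 µM wells sit about thirtyfold above the antiparasitic midpoint and well below the toxic one. With a slope near one, they should retain only one or two of the original 50 hypnozoites. Precipitation and solvent effects are covered by the stated solubility and matching, and counting noise at that level would barely disturb a plateau.

The obvious effect of toxicity is that detaching hepatocytes take their parasites with them. That would keep counts near zero, and on this basis alone the plan would work.

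However, the assay counts stained objects of the right size, whether alive or dead. For a count to fall in an intact monolayer, the parasite and its vacuole membrane must be dismantled by day 8, which is likely to depend on a functioning host cell. An ionophore also collapses the host's ion gradients, including the acidity that lysosomes need. At 0.6 µM, the low counts expected imply that disposal still works. At much higher concentrations, hepatocytes may be disabled or killed before clearing their parasites, leaving stainable vacuoles in whatever remains attached.

Could that outweigh detachment? At 5.6 µM, perhaps a third to two fifths of the nuclei remain, corresponding to some 15 to 20 of the original hypnozoites. Persistence of only a quarter of those would exceed the count at 0.6 µM. There is thus little room for counts to fall and considerable room for them to rise, although wholesale stripping at 50 µM could lower them again.

I therefore expect counts in at least some of the top wells to be higher than at 0.6 µM, giving an upturn that would not indicate parasite survival. This remains a prediction, but it makes those wells unsuitable anchors. She should start the routine series near 2 µM and define the bottom from wells around 0.2 to 0.6 µM with preserved hepatocyte counts.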